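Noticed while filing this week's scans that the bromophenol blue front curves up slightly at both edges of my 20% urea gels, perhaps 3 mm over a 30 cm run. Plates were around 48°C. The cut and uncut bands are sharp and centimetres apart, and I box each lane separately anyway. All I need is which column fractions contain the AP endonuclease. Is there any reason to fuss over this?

No, carry on as you are. A 3 mm curve over 30 cm is very mild smiling, which happens because the edges of the plates lose heat faster and the outer lanes run a little slower. Your 48°C is a good temperature for a urea gel. With sharp bands centimetres apart and each lane boxed separately, it won't affect which fractions you call active.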